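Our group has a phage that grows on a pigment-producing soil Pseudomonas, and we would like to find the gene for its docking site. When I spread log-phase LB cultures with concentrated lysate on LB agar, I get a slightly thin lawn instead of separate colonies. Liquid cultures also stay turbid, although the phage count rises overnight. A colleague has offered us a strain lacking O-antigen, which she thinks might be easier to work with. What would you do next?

Change the medium before changing the strain, since a different background can favour mutations outside the receptor. Your cells may show too little receptor in LB, letting sensitive survivors overwhelm any mutants. Grow the parent in LB and in MOPS acetate medium, each with and without phage, for 24 hours. Choose whichever visibly clears and has a low infected-to-uninfected growth curve area. Stay with it from preculture through selection, purification and confirmation. This does not work in every lab's hands, so confirm clearing yourself before collecting mutants for sequencing.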